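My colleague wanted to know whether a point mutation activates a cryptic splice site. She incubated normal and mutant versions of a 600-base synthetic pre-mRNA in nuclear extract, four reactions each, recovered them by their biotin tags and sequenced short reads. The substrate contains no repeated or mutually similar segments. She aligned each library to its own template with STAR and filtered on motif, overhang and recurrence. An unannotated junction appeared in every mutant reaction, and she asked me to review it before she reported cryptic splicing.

A spliced aligner can score an unspliced read better by splitting it when a second, similar stretch of sequence lies nearby. A mismatch to the first copy may be a match to the second, so STAR and HISAT2 invent introns between repeats. These can pass motif, overhang and recurrence filters. In brain, expect several times the affected share of spliced alignments after rRNA depletion as after poly(A) selection.

With repeats present, I would request EASTR before interpretation. It aligns 100-base windows centered on the two splice sites and keeps junctions whose windows do not align. For the others, it counts genomic hits for the central 30 bases of each aligned segment and for a hybrid joining 15 exonic bases from each side. If similarity extends at least seven bases on both sides of both sites, offset by under 14, it flags junctions where both segments map repeatedly or the hybrid maps contiguously. Among the rest, it keeps likely duplicated exons, with offsets of at least 43 and no hybrid hit, and otherwise flags only when both segments have about ten or more hits. Supporting alignments are then removed, and any guide annotation is screened too.

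Here, however, the RNA and the reference are one short substrate with no similar segments. There is no second copy for a read to jump to, so the screen has nothing to find. Her filters are appropriate, and she should finish as usual:

1. Count the uniquely aligned reads supporting the new and normal junctions in each reaction.
2. Divide the new junction's count by the sum of the two.
3. Compare this fraction between normal and mutant substrates, using reactions as replicates.
4. Confirm the product by RT-PCR and Sanger sequencing.

Her reading of the junction as cryptic splicing is reasonable.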